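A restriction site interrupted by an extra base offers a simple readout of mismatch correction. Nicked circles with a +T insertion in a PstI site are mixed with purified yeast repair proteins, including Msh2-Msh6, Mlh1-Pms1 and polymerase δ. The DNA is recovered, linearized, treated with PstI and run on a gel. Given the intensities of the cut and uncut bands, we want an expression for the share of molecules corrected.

An endonuclease is present before digestion begins. PstI nicks an unrepaired site's insertion-free strand, so a nearby Mlh1-Pms1 incision opposite completes a break. Thus, cleaved DNA comprises resynthesized molecules plus doubly nicked, unrepaired ones.

Only the first term needs polymerase. Omitting polymerase alone therefore isolates the second, whereas omitting Msh2-Msh6 erases it. It follows that repair ≈ percent cleaved (complete) − percent cleaved (no polymerase).

Removing Msh2-Msh6 can also unleash polymerase δ strand displacement, so subtracting that lane can overcorrect. Establish mispair dependence with Msh2-Msh6(F337A), which loses mispair binding yet still suppresses displacement.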